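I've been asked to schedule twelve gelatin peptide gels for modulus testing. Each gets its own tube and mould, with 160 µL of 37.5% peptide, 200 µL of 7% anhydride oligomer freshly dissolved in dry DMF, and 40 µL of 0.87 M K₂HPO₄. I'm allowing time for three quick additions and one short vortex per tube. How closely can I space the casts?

Hydrolysis of the waiting oligomer is the obvious concern, but a fresh stock in dry solvent covers that.

My timetable does assume that blending finishes before setting gets going. When a concentrate knocks another ingredient out of solution, blending takes longer, and the reaction preserves whatever disorder it finds. This phosphate stock precipitates the peptide on contact, probably through local salting out. With oligomer present, I'd make twelve patchy, soft gels, and averaging wouldn't remove a bias they all share. Starting each tube with a final shot of phosphate risks the same thing.

The precipitate does dissolve with mixing, so the schedule needs two rounds. In the first, I'll combine peptide and phosphate, mixing each tube thoroughly for at least 30 s and until completely clear. That takes six minutes at minimum, plus pipetting. In the second, I'll take one tube at a time, add oligomer, vortex for 5 s and cast. Timing that second round on a test disc will give me the spacing.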